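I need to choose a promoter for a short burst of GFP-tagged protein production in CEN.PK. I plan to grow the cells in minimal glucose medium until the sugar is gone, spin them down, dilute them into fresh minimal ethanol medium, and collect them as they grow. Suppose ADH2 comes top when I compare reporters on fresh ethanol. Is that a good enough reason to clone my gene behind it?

The move into fresh ethanol medium is what settles this. ADH2 disappoints when CEN.PK is left in its original minimal glucose batch to consume its own ethanol, and an ethanol screen would mislead me there. But post-shift cells switch ADH2 on rapidly once transferred to fresh ethanol medium, whatever held it back before. My screen therefore matches the stage in which I'll make the protein, and the promoter will stay off during glucose growth as well. I'll trust the ranking and clone behind ADH2.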